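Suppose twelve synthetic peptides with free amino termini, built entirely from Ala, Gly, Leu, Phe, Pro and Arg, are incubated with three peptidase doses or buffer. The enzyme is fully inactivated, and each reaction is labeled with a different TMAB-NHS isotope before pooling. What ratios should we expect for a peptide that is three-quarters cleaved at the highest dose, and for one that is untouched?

Continued digestion in the pool is the obvious worry, but the enzyme is dead before the samples meet.

A subtler issue is that each sample undergoes its own chemical treatment, which could turn some analyte into other forms. Coupling amino esters with hot base, for example, can scramble their configuration, probably by removing protons at stereocentres. Such damage needs a susceptible group. TMAB-NHS impurities can iodinate Tyr and His and cyanylate Cys, draining peaks unequally between channels, so peptides with those residues are normally excluded in every form.

None of the three occurs among these six building blocks. Those reactions have no target, and all twelve peptides can be quantified as usual, with cleavage equal to 1 − enzyme intensity / control intensity. Expect the substrate's ratio to fall with dose to about 0.25, and the untouched peptide's to stay near 1.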